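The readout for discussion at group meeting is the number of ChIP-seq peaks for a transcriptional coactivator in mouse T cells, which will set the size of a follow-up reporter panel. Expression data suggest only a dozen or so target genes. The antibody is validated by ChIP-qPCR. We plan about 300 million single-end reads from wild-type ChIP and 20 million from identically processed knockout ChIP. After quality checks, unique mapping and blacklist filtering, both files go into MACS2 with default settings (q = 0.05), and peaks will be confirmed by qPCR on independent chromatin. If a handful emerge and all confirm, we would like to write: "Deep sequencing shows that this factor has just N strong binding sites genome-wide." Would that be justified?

The knockout is a good control for nonspecific pull-down, and qPCR on independent chromatin should establish that the called peaks are real. But “just N” is a claim about what you didn't find, so I need to know how sensitive the search is.

Three hundred million reads sounds ample. However, MACS2's defaults suit libraries of similar depth, and it handles a mismatch by scaling the larger down to the smaller. Your wild-type signal would be divided by about fifteen, depending on duplicate removal, and tested as though you had roughly 20 million reads. The extra reads smooth the pileup, but the significance calculation gives them little credit.

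Would strong sites survive anyway? With 200-base fragments, that depth gives background coverage of about two. When peaks are rare, genome-wide correction demands a pileup of around fifteen, or roughly sevenfold enrichment, and more wherever the sparse control happens to run high. A coactivator binds DNA indirectly and may crosslink poorly, so even well-occupied sites could fall below that. A handful of peaks could therefore be the top of a much longer list.

Does anything else exclude that? Antibody validation shows that some sites are detectable. Confirming every peak says nothing about missed ones. A dozen responsive genes doesn't cap the number either, because binding often leaves expression unchanged. Scaling the control upward would restore apparent power, but it would also magnify its sampling noise and invite false peaks.

So the sentence wouldn't be justified, even if every peak confirmed, and I wouldn't size the reporter panel from that count. Sequence the knockout to comparable usable depth, making more library if its complexity requires it, and then call peaks. Report the result as “we detected N sites at q = 0.05, of which these were confirmed by qPCR,” and choose the panel from that list.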